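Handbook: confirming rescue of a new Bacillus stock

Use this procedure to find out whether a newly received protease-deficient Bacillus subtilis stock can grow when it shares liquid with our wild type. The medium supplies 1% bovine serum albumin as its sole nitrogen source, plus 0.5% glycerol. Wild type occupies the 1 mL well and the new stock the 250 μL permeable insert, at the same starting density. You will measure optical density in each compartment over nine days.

1. Confirm the loading positions. Rescue on albumin can stall when non-producers make up most of the cells, as when they fill the large well. Here they occupy the insert and account for 250/1,250, or 20%, so the standard assay needs no alteration.

2. Wash both strains and match their densities. This limits nutrient carryover and keeps cell numbers proportional to volume.

3. Load triplicates, along with each strain facing cell-free medium. The lone mutant shows background growth, and the lone wild type shows that the medium supports a producer.

4. Incubate without shaking at 30°C in a humidified box, which limits evaporation. In this arrangement, producers and non-producers both grow robustly within nine days.

5. Resuspend and read each compartment separately, so that growth can be assigned to a strain. This assay tests rescue only. Findings on mixture yield vary among labs, so check any yield claim with a separate ratio series.

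6. On day nine, record the stock as rescued if it has clearly outgrown the mutant-only control.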